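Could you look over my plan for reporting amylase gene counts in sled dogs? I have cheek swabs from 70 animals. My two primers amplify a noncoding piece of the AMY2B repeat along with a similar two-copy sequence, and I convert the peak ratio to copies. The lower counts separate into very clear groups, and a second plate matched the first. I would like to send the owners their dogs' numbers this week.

Send them as provisional counts, worded like "6 detected by this assay, 7 not excluded." A dog with a variant under either primer can have one copy that never amplifies. It will sit convincingly in the group below its true one, however many plates you run. Before calling the numbers final, measure several sites, preferably coding ones, with about three ratio assays using non-overlapping primer sites and different references. Include the clearest dogs, and investigate any assay that reads one lower. I cannot predict the frequency in your breed, so don't add copies without evidence.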